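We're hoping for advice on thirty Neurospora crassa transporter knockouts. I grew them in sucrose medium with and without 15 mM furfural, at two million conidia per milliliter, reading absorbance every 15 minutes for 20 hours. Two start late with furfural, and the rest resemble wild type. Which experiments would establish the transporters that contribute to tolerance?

All thirty are still candidates. Your dose is mild, and even at high doses a liquid assay can miss a defect that is obvious on solid medium. The known examples are few, but plating will settle it for your strains.

1. Titrate wild type at 0, 15, 30 and 60 mM in liquid and on agar. Choose one intermediate and one severe dose for each.
2. Spot every knockout equally on sucrose agar, with and without furfural, beside wild type. Use three independent preparations.
3. Measure radii over several days. At 60 mM, expect up to roughly two days of nothing. Log that pause separately from the later extension rate.
4. Compute S = (knockout treated/untreated rate) / (wild-type treated/untreated rate). An S below one means sensitivity beyond general poor growth.
5. Repeat the microplates at the chosen doses, evaluating lag delay and endpoint inhibition independently.
6. Advance every strain that is consistently more sensitive than the wild-type range on any score. Count its germinated conidia at four and six hours, and restore the gene to test for rescue in the assay that exposed it.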